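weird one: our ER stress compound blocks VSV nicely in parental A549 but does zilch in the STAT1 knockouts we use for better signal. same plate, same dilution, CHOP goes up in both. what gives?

Most likely your compound works through interferon signaling. CHOP shows that it causes ER stress in both lines, but that evidently isn't enough to stop VSV under these conditions. ER stress can amplify interferon induction, and VSV is very sensitive to the resulting STAT1-dependent response.

The next possibility is that VSV spreads so quickly in the knockouts that your readout saturates and hides real inhibition. Less likely is a clonal quirk unrelated to STAT1.

One plate should separate these. Titrate the compound in parental cells with and without about 1 µM ruxolitinib, added an hour or two beforehand, and include IFN-beta controls to prove the blockade works. Alongside, run the knockouts at your usual inoculum and at tenfold and hundredfold less, reading at about 8 hours and at your normal endpoint. Check viability in uninfected wells too.

If ruxolitinib abolishes protection while the signal is still in range, that supports interferon dependence, and IFNB1, IFNL1 and IFIT1 qPCR with and without virus will show whether the compound induces the response or boosts it. A549 cells make plenty of lambda interferon, so blocking IFNAR alone could mislead you. If activity reappears in the knockouts earlier or with less virus, it was saturation. If neither happens, try a second clone or STAT1 add-back.

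For now, rank this series in parental cells, since the knockouts could be costing you real hits.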